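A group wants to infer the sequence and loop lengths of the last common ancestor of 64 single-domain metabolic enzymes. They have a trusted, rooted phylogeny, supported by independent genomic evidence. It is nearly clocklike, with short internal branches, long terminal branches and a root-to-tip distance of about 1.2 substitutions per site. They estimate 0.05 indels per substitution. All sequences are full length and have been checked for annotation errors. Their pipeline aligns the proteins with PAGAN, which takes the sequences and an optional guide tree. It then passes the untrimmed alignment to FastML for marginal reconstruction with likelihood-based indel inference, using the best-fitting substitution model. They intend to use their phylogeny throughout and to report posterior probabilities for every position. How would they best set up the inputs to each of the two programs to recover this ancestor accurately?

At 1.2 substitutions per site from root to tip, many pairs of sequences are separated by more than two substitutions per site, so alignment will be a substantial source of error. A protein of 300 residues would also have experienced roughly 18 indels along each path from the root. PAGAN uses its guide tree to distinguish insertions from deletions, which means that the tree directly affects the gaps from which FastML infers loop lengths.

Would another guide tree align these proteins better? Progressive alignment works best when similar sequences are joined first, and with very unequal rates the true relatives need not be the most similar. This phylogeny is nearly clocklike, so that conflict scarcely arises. A sensible joining order does not, however, guarantee a good ancestor at every depth, and here experimental results have to supply what reasoning cannot. In divergent, indel-rich families with short internal branches, PAGAN guided by the true phylogeny tends to recover shallower ancestors better, yet can recover those near the root considerably worse than when it builds its own guide. Why this happens has not been established, and the evidence is narrow. Still, this group has that kind of family and wants precisely the node at risk.

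They should run PAGAN on the full-length sequences with the guide tree option left empty. The trusted rooted phylogeny belongs in FastML, together with the untrimmed alignment and the best-fitting model, because the reconstruction itself needs the correct relationships and root.

FastML's posteriors take the alignment as given and will not expose a misaligned loop. A second reconstruction from PRANK, which does benefit from being given the trusted tree, would cheaply show how much the answer depends on the aligner. Only the residues and loop lengths shared by both ancestors should be presented as well supported.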